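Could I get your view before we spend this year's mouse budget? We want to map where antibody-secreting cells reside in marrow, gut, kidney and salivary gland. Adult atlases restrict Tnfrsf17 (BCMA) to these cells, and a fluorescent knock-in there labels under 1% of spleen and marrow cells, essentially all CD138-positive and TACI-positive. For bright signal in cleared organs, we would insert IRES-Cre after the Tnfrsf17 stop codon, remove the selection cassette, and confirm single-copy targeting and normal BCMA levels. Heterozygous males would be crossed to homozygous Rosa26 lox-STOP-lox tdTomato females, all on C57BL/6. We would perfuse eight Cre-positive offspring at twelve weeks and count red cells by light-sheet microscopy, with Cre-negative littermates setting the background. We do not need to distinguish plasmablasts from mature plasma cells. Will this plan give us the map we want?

A cell in your cleared organs will be red if Cre removed the stop cassette at any time, in that cell or in any of its ancestors. From then on, Rosa26 drives tdTomato whether or not BCMA is expressed. The atlases and the fluorescent knock-in tell you which adult cells express the gene now. Has anything else expressed it between conception and twelve weeks? Nothing you have listed answers that.

Some routes to stray labeling are well covered. Removing the cassette and confirming single-copy targeting make misexpression from the construct less likely. Cre and the reporter come from different parents, so the reporter cannot recombine in the father's germline. Cre-negative littermates will reveal autofluorescence and leak through the stop cassette. But they cannot reveal Cre acting in the wrong cells, because they have none.

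That leaves brief or weak expression earlier in life, and it would not take much. If a few embryonic kidney or salivary progenitors switched on Tnfrsf17, whole stretches of tubule or duct could be red for life. In a blood stem cell, the same event would label many lineages. Your targets are under 1% of marrow, so labeling just 1% of the other cells would make most of the red cells there the wrong ones. You might recognize a tubule by its shape, but scattered leukocytes would pass as plasma cells, and all eight mice could agree on a false map.

I do not know that such expression occurs, and the line might prove clean. But you would learn that only after spending the budget. Restricting recombination to adulthood keeps the same brightness, at the cost of tamoxifen dosing and incomplete labeling, which you can measure.

I would therefore build IRES-CreERT2 instead, and induce shortly before perfusion at twelve weeks. Include uninduced Cre-positive littermates to detect any labeling accumulated earlier. Then, in the first induced animals, stain all four organs for CD138 and intracellular immunoglobulin, to establish how many red cells are antibody-secreting and how many such cells you miss.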